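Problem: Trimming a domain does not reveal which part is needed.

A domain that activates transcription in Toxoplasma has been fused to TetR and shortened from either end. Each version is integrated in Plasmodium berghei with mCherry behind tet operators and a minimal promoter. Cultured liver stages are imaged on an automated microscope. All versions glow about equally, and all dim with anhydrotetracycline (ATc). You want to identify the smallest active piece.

Likely cause: The domain may be contributing nothing, even at full length. TetR without any domain can drive a tet-operator reporter in P. berghei. Because ATc releases TetR together with whatever is attached, inactive fusions can also dim on treatment. Imaging more wells cannot separate these possibilities, and neither can the Toxoplasma result.

Remedy: Measure how much each version adds to TetR alone.

1. Remove the domain completely to make a TetR-only line. This is the essential step. Match the locus, promoters and reporter, and verify a single copy in every line. Do not substitute a scrambled domain, which may itself activate.
2. Include wild-type parasites to measure autofluorescence, a fusion line lacking operators to check that the signal needs them, and constitutive mCherry to set the scale.
3. Check that all the TetR proteins are comparably expressed.
4. Image each line with and without ATc at the same developmental stage and exposure. Outline parasites with an independent stain, so that dim ones are counted.
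5. Take mean intensities without ATc and compute fold activation as (fusion − wild type) / (TetR-only − wild type). If TetR-only is barely above wild type, give fusion minus TetR-only instead.
6. Compare each fusion statistically with TetR-only, using independent experiments as replicates. Report the response to ATc separately as switch performance.

Interpretation: Continue mapping only if a fusion significantly exceeds TetR-only. If the full-length fusion is comparable to it, report no detectable contribution from the domain. Without the control, describe the expression as ATc-repressible and leave the domain's role undetermined.

Evidence for this baseline comes from one reporter design in blood stages, and the cause is unknown. Your TetR-only images will show whether it matters in liver stages.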